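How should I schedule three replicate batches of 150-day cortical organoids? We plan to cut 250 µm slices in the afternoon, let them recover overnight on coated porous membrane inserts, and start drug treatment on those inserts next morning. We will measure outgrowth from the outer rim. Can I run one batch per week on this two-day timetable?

Best answer: Core necrosis is the usual worry at that age, but you are measuring from the living rim.

The pause after cutting is worth considering, because cells bring their recent circumstances into an experiment. Yeast raised on ethanol, for instance, drives its ADH2 promoter strongly, while yeast that has just exhausted glucose does not. With organoid slices, the troublesome history is days spent floating, after which they can fail to stick to coated glass. That is why slices meant for glass are plated within hours.

Yours go straight onto coated porous membranes, which slices can grip even after a night afloat, and they stay there. Go ahead with one batch per week. Cut in the afternoon, treat next morning, include vehicle controls each time, and count each batch as one replicate.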